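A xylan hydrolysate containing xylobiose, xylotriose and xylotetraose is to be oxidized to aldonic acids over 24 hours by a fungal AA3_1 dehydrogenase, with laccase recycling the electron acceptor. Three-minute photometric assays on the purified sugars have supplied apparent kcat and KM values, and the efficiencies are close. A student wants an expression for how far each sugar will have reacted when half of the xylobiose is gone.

Sugars A and B draw on the same pool of free oxidized enzyme, E. Writing k for each sugar's effective efficiency gives d[A]/dt = −kA[E][A] and d[B]/dt = −kB[E][B]. Division removes [E], and integration gives

S = kA/kB = ln(1 − fA)/ln(1 − fB),

where f is fractional conversion. With xylobiose as B and fB = 0.5, fA = 1 − 0.5^S.

The weak step would be substituting the photometric constants for S. They describe lone sugars over minutes under different acceptor conditions, and they can understate the advantage of longer chains. Support for this is limited to one enzyme, so no general correction factor exists.

Obtain S from the mixture itself. Run it in triplicate with the intended acceptor system, sample at about 1, 3 and 7 hours, and quantify each sugar and acid by calibrated chromatography. Then f = acid/(acid + sugar).

The derivation supplies two checks. Each chain length's total must stay constant, or hydrolysis may be imitating selectivity. S should also stay constant, since a simple competitive inhibitor only lowers [E], which cancels. If S drifts, test added product acids.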